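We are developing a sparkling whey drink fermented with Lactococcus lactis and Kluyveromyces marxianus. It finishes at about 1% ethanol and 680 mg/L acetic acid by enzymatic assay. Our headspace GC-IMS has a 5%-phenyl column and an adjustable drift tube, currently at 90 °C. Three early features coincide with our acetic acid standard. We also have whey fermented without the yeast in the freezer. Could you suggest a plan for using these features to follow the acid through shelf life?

What catches my eye is the Kluyveromyces, a strong ethyl acetate producer, growing beside a bacterium that may make diacetyl. On certain setups that pair of compounds looks like three acetic acid peaks, while the acid itself can remain unseen at around 700 mg/L. Other setups separate them or truly detect the acid. With evidence this sparse and mixed, your own controls must decide.

Begin by recording the acid, ethyl acetate, diacetyl and ethanol in separate vials, and postpone monomer, dimer and trimer assignments until then. At your alcohol level, expect tails of 100 seconds or more at roughly 1.05 and 1.14 times the reactant ion drift time.

Your frozen whey provides the crucial test. Assay it, top it up to at least 680 mg/L if needed, match the drink's pH, and run it. If the features stay absent or fail to grow with added acid, they are unlikely to track it. In that case, follow shelf life enzymatically, provisionally reassign only features that fit your own aroma standards, and document the overlap.

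Send a sample for GC-MS if available. Diacetyl is the simplest to verify. Tell the operator that cutting out ethanol by starting above m/z 47 removes ions 43 and 45, the acid's strongest, and with them the ester's main ion.

Adjust the drift tube only if you find overlap. Within its rating, examine a blend of 50 ppm acid and 0.1 ppm diacetyl across 60 to 140 °C. Diacetyl arrives progressively earlier relative to the acid, and can meet one acid peak at 60 °C and another near your present setting. A mixed dimer may also form. Around 120 °C is a reasonable candidate, but keep the lowest temperature that resolves them, as noise climbs and acid detection may not improve. A polar column should cure coelution with either aroma compound.

Finish by remeasuring the standards at the chosen temperature and demonstrating separation in the ethanol-rich drink itself, with a separate check for ethyl acetate.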